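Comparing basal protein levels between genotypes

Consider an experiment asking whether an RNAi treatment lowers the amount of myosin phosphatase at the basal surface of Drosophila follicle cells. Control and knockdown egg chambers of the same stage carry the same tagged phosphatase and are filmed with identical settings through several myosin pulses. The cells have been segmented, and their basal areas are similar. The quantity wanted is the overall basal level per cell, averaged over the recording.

The mean intensity within the whole basal outline is the appropriate measurement. Such a mean causes trouble when the aim is to detect or time local phosphatase pulses, because protein gained by the myosin patch is lost from its surroundings and the changes cancel. Here the aim is the overall level. Movement within the outline leaves that quantity unchanged, while a net loss from the basal surface lowers it.

Begin by subtracting background and checking that the focal plane remains at the basal surface. Measure the mean within each outline in every frame, correct bleaching in the same way for both genotypes, and average over equal durations. Keep the values on a common intensity scale, since dividing each trace by its own mean would erase the difference being sought. Because basal areas are similar, mean intensity also serves for comparing total basal amounts.

Finally, average the cells within each egg chamber, as neighbors are not independent samples. Compare the genotypes using those chamber values, and report the ratio of knockdown to control with a confidence interval.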